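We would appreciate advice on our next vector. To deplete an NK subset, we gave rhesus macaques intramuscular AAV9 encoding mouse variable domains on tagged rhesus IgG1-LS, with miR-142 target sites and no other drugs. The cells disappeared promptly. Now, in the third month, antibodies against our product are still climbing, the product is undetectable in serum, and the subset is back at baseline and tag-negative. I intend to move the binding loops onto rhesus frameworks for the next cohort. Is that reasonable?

Yes, go ahead with grafting. It is premature when the only argument is that heavily mutated HIV antibodies often fail in macaques, or when a small anti-drug response appears while depletion holds. Simple mouse chimeras can keep working for months in those circumstances.

You have already tried the simple design, and your cells have returned as the product vanished and the response grew. That combination points to immune clearance, and the lack of tag staining agrees with the loss of available antibody.

Use stored serum to check that the response recognizes the mouse variable domains, since grafting would not fix reactivity to the tag. Make several grafted candidates on closely matched rhesus frameworks, then compare their affinity, allotype coverage, and expression with the parent. Pilot the best in fresh AAV9-seronegative animals, because the dosed ones will now have capsid antibodies.

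The retained loops can still provoke a response, so follow the same measurements. If clearance recurs, consider immunosuppression, with controls for its effects on NK cells.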